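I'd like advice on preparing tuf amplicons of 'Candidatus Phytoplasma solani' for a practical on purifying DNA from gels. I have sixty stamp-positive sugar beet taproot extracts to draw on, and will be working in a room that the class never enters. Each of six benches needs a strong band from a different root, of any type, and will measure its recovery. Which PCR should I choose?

Carryover from students handling amplicons would be the obvious fear, but your separate room keeps them away from the setup.

You will be relying on a second assay to work in samples that a first has called positive, and whatever it misses drops out of view. In beet, the standard tuf PCR can miss nearly half, for reasons unknown, while HpaII alone counts tuf-d as tuf-b. Surveys therefore need rescue with fusAF1/tufBR1 and fusAF2/tufBR1, plus a TaiI digest.

However, you need any six products out of sixty. Losing half leaves about thirty, and their types have no bearing on the exercise.

Use the ordinary nested PCR. Start with 20 ng DNA and 0.4 µM each of Tuf1f and Tuf1r in 25 µL, then transfer 1 µL of a 1:30 dilution into the fTufAy/rTufAy round. Check on 1% agarose, and hand out the six strongest 940 bp products.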